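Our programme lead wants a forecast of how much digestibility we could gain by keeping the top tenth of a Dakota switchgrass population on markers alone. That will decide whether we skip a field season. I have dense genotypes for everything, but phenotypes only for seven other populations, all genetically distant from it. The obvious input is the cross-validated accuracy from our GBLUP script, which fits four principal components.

Expected gain scales with accuracy inside the Dakota population, so that is the number I must get right. Random folds describe populations the model has already seen. They also hide a risk in our script: in an unseen, distinct switchgrass population, fixed components usually change little but occasionally remove up to 0.4 of accuracy. That could erase the gain. A population factor is no refuge, as it ordinarily removes around 0.05.

I will start from an intercept alone, with a joint relationship matrix and design-adjusted phenotypes that keep population differences. Other labs' results are mixed, so I will drop each of our seven populations in turn and compare all three models within it, using paired intervals. Structure terms return only if they win consistently.

For the forecast, gain is roughly 1.75 × r × the phenotypic standard deviation, where r is the within-population correlation between prediction and phenotype. I will report scenarios using the mean r, the worst r and zero. If skipping the season only pays at the optimistic end, I will recommend planting.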